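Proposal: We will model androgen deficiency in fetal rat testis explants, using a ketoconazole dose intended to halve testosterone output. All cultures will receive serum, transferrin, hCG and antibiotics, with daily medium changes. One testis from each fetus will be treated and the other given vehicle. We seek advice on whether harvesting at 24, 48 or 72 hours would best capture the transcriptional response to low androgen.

Review: The timing question assumes that a deficit develops, yet the design stimulates production while only partly inhibiting it. Under those conditions, spare capacity may be recruited and the deficit may shrink or never appear.

In human fetal testis explants, hCG can conceal suppression by 1 µM ketoconazole, probably by that route, although laboratories' findings are mixed. For rat tissue this is only a suspicion. If it holds, all three harvests could show little response, which the authors might mistake for slow or absent androgen regulation.

I recommend a pilot before fixing the schedule. Compare vehicle and ketoconazole, each with and without hCG, and measure testosterone in each day's medium. Masking should appear as weaker percentage suppression with hCG. Human tissue makes enough testosterone unstimulated to show inhibition in 14-day pools, even in the second trimester, but the pilot must establish whether daily rat samples suffice. If so, omit hCG from the base medium, keep it as a separate stimulation arm, and time the harvests from the onset of confirmed suppression.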